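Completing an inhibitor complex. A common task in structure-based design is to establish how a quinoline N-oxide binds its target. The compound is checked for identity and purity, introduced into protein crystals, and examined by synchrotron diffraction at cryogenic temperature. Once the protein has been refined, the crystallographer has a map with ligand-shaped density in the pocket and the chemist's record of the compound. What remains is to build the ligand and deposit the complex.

Locate the oxygen before fixing the ligand's connectivity. However pure the stock, this atom can move from nitrogen to a ring carbon, apparently under irradiation, and restraints will keep the wrong isomer looking respectable. The evidence is limited and the frequency unknown. Calculate an omit map without ligand or nearby waters, exclude a flipped pose, and identify the ring atom bearing oxygen density. Attachment at nitrogen supports the N-oxide, whereas attachment at the adjacent carbon suggests the 2-quinolone. Deposit the supported species with its own definition, and report what was added. If the map cannot decide, retain the supplied compound and say so.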